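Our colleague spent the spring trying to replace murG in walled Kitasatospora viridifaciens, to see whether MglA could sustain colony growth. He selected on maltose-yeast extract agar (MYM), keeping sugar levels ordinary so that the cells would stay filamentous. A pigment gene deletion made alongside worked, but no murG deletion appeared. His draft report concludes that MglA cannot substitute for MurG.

The conclusion does not follow. His control validates the genetic procedure, but MYM can prevent recovery of a murG mutant that would grow normally there once established, supported by MglA.

He should repeat selection and all screening on L-phase medium (LPMA) containing 20% sucrose, with MYM in parallel because the evidence for this effect is only qualitative. Once sensitive PCR excludes intact murG, he should transfer isolates to MYM without delay, which limits selection for wall-free variants. Hyphal growth after that transfer is the proper test of substitution.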